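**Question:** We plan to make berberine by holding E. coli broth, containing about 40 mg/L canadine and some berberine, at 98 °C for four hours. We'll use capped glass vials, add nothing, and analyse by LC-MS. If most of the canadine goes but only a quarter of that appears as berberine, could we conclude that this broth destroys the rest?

**Best answer:** You would be letting the disappearance of one thing certify the completion of another. When several steps separate the two, the early sign exaggerates progress. Drug-treated liver flukes, for instance, can stop moving yet stay alive for days, so counting still ones overstates killing.

Canadine's signal goes at the first step of a four-electron oxidation. Your missing material could be partly oxidized and still on its way, in which case you would reject a usable broth. In yeast broth, extending heating from 4 to 36 hours can roughly quadruple the product, probably for this reason. For E. coli, that is a suspicion to test.

Heat replicate vials with equal air headspace for 0, 4, 12, 24, 36 and 48 hours. If late berberine gains exceed canadine losses over the same interval, a reservoir is feeding the product. Keep heating until berberine levels off, and only then call the deficit loss. Calculate your own molar yield as final minus starting berberine, divided by starting canadine.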